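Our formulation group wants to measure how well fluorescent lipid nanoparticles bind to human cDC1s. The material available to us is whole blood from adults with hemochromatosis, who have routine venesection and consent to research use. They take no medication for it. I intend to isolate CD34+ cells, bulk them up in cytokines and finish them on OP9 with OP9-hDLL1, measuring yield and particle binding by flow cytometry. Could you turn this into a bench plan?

Seed the progenitors on the day you isolate them onto a layer of three parts human bone marrow mesenchymal stromal cells (MSCs) to one part OP9-hDLL1. Venesection blood is non-mobilized, and its scarce progenitors may simply not bulk up in cytokines. They can also grow weakly when OP9 is their only support. With MSCs, a reasonable expectation is a hundredfold increase, about ten times the live output of your proposed feeders, and a population richer in cDC1-like cells.

1. The day before the blood arrives, lift the feeders with 0.05% trypsin. Give the MSCs 16 Gy and the OP9-hDLL1 30 Gy.
2. Dispense 2,250 MSCs with 750 OP9-hDLL1 into each well of round-bottom 96-well plates. Use IMDM containing 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.
3. Sort CD3−CD19−CD34+c-KIT+ cells. Budget for only about 15,000 from 100 million mononuclear cells.
4. Once the feeders have had 24 hours to attach, gently remove any floating ones and add 1,000 progenitors to each well.
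5. Supplement with 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF.
6. Exchange half the volume for fresh medium and cytokines at intervals of six to seven days.
7. Sample between days 14 and 21 to choose your harvest day.
8. Read particle binding within an XCR1+CLEC9A+ gate. The wells also contain cDC2-like cells and CD141-bright CD14+ monocytic cells, either of which could give a misleading signal.
9. Work out future inputs as cells required ÷ (gated cells per progenitor × sorting recovery, if you sort), and expand by adding wells.

These are working conditions based on limited evidence from healthy donors, and other groups have had mixed outcomes. Confirm the benefit in your patients by including some OP9/OP9-hDLL1 wells from the same bag in the first run.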